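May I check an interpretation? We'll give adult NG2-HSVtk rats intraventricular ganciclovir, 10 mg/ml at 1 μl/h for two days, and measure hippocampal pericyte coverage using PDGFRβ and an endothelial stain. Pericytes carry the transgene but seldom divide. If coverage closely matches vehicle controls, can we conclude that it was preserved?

NG2-positive debris won't inflate your measurement, since you're using PDGFRβ. I did pause at "seldom divide", because rare division offers little protection if deaths keep calling survivors into the cycle while the drug persists. That probably explains how NG2 glia can fall by about 85% in one day of this infusion, and over 99% in two.

Such a collapse needs quiet cells to start dividing in large numbers. You're measuring pericytes, however, whose coverage shows no significant loss under this very regimen, despite the transgene. The ordinary expectation holds for them.

So yes, take the result at face value. Experience with this ablation varies among labs, and your planned comparison is the appropriate check. Report coverage per rat, with a confidence interval for the difference, as preserved at two days.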